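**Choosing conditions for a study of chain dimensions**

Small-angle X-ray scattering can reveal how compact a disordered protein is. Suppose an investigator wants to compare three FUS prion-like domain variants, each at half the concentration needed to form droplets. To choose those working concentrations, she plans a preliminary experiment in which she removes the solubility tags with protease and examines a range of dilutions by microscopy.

Her working concentrations depend on when she examines the dilutions. Cleaved FUS prion-like domain can spend about 10 hours as a clear solution before condensing. A threshold read in the first hour can therefore be too high, and half of it may still lie in the range that forms droplets. The preliminary samples should be sealed against evaporation, held at 20°C and all scored 12 hours after protease addition. She should halve each of these apparent thresholds for the scattering experiment and state that they come from a 12-hour incubation.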